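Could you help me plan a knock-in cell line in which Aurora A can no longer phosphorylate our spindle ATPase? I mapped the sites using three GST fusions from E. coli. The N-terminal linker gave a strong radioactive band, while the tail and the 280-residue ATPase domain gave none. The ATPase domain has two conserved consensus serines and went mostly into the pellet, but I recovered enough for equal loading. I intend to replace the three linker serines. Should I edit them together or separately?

Retest the ATPase domain before ordering either edit, or your line may retain an important site. A poorly soluble fragment can misfold and stay blank even though a shorter piece labels efficiently. Express nested pieces of about 120 residues around those two serines, cutting in loops and keeping flanking residues. Assay them with Aurora A plus TPX2, alongside kinase-dead and GST controls. If any labels reproducibly, include its conserved sites in your mutant series, however bright the linker is. Since truncation can expose buried residues, confirm the sites by alanine substitution and seek them in native protein.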